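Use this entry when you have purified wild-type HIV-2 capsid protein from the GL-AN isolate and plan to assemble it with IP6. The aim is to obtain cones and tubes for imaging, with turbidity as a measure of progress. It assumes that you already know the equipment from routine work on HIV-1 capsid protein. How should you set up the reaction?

1. Use final concentrations of 1 M potassium glutamate and 1 mM IP6. Assembly then begins within minutes, whereas equivalent NaCl yields little or none.
2. Buffer with 50 mM potassium HEPES at pH 7.0, because spheres dominate at lower pH.
3. Add protein to 200 µM and allow one hour at 37 °C for particles to form.
4. Run matched 1 M and 3 M NaCl reactions, since experience differs between labs.
5. Inspect each by electron microscopy, as aggregates also look turbid. Adopt the condition that gives ordered cones and tubes.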